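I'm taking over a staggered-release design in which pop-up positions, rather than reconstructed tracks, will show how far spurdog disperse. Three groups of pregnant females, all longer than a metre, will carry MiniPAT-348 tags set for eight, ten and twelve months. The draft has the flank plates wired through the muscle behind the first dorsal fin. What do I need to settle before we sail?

Spurdog tags wired only through the muscle behind the fin tend to be shed at around six to seven months, as the wires work out. That timing is rough, but all three of my release dates fall beyond it, so my groups could collapse into one early batch.

Plates set forward can last a year on females like ours. I'll locate the cartilage and vertebral column in a similarly sized carcass first. Then, for every group, I'll put the front wire through the cartilage at the first dorsal spine's base, avoiding the vertebrae, and the second through the muscle behind.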